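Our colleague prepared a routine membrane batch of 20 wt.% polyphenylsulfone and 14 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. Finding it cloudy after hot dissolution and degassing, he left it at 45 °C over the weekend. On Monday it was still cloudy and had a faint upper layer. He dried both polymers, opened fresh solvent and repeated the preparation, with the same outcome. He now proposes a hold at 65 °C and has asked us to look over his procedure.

Cloudiness and layering develop at this composition because the liquid splits into two phases, even with dry ingredients. Heating promotes the split, and the two-phase range runs from 20 °C to the boiling point of the solvent. Checking for moisture was reasonable, but the weekend hold merely gave the phases time to settle, and 65 °C would do no better.

He can probably rescue the existing batch. He should gently recombine the layers at room temperature, seal the flask and cool it to about −16 °C, whether or not it sets to a gel. He should then let it recover, unopened, to no more than 20–25 °C. This cycle yields a clear, metastable solution that is slow to separate again. As soon as it runs smoothly without haze or lumps, he should cast it on room-temperature glass, with no reheating to remove bubbles.

There is little evidence on timing. He can start with a night in the cold, lengthen that before reformulating, and time the return of cloudiness in a leftover portion.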